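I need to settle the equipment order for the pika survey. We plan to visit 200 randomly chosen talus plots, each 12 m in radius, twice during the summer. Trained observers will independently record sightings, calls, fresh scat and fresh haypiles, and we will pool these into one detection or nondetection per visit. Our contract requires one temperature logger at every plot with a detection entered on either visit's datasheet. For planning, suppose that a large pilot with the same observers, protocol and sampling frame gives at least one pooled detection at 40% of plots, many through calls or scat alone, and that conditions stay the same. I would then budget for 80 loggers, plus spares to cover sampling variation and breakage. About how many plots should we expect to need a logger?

Your contract ties each logger to a recorded detection, and that is the same event the pilot counted. Some occupied plots will be missed on both visits, but those need no logger, so correcting for imperfect detection would only inflate the order. Likewise, a misidentified call or old scat judged fresh still triggers a logger once it is on the datasheet. With the same observers and protocol, such entries are already part of the 40%.

The second visit doesn't raise the figure either. The pilot rate is for at least one detection under the same protocol, so both visits are included, and a plot with detections on both still needs just one logger. Random selection from the same frame, under the unchanged conditions you specify, makes it reasonable to apply that rate to all 200 plots.

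That leaves ordinary chance in which plots you draw. With 200 plots and a probability of 0.4, the standard deviation is the square root of 200 times 0.4 times 0.6, or about seven plots. You would expect the total to fall between roughly 66 and 94 in nineteen summers out of twenty. The pilot estimate has some error of its own, but a large pilot adds little. If it covered 1,000 plots, for example, that range would widen by only about one plot at each end. Around 15 spares should therefore cover a high count, and breakage of, say, 5% would take about five more.

You should expect about 80 plots to need a logger, and I am confident in that figure under your assumptions. Go ahead with 80 plus spares, which would bring the order to about 100.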